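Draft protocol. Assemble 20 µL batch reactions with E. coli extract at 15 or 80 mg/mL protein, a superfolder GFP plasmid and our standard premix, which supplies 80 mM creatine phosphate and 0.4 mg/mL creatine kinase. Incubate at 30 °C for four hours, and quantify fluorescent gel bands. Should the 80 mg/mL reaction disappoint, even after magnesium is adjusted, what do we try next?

Comments. One ingredient rises fivefold while the recipe around it stays put. An optimum belongs to the mixture in which it was found, and can move when that mixture changes. Here the best nucleoside triphosphate (NTP) level climbs with the extract, for reasons still unsettled. The standard premix can cost about four fifths of the yield, and you might discard good extract.

Extra NTPs can recover much of that loss, although high levels inhibit dilute reactions.

1. Remove NTPs from the premix. Define 1× as 1 mM each of ATP and GTP, plus 0.67 mM each of CTP and UTP.
2. Test 1×, 2× and 3× at both extract concentrations, starting from 2× with about 14 mM added magnesium.
3. Extend toward 6× if yield is still rising.
4. Retune magnesium around the best level, and confirm on another day.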